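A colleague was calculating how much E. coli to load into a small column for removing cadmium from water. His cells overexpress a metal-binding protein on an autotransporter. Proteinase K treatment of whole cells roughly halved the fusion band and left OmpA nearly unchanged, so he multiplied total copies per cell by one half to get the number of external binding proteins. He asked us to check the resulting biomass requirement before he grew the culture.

The weakest input is the factor of one half, because the true external share could be close to zero. Cells struggling with a fusion can admit protease and lose about half their soluble periplasmic protein while keeping most of their OmpA. Internal digestion could thus explain his whole signal, leaving the column far short of surface sites.

He should hold off on the culture and reprobe the same mock and digested samples for the soluble periplasmic chaperone SurA. Treated divided by mock gives F for the fusion and S for SurA. If replicates cannot distinguish them, he has no demonstrated display on which to size a column.

If F is clearly smaller, 1 − F/S can replace his factor provisionally. It is an unvalidated estimate that assumes both proteins are equally vulnerable inside the cell. With low S, he should reduce induction and remeasure before using any number. Scale-up should also wait for immunofluorescence of unpermeabilized cells, judged against displayed and periplasmic controls.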